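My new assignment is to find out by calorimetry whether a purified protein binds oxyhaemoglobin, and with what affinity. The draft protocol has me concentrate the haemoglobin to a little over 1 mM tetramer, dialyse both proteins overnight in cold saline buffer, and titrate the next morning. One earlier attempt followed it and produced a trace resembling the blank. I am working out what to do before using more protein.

I will dialyse fresh proteins with 1 mM β-mercaptoethanol (70 μL per litre, newly added), then titrate and subtract a haemoglobin-into-dialysate blank. Unprotected millimolar oxyhaemoglobin can lose binding overnight even at 4 °C, probably through oxidative damage, so the earlier attempt settles nothing. Evidence for this is limited, so I will try a known binder on old and new haemoglobin. If my protein needs disulphides, I will skip the reductant and promptly inject it at 600–800 μM into freshly gel-filtered 20–40 μM haemoglobin in matched buffer.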